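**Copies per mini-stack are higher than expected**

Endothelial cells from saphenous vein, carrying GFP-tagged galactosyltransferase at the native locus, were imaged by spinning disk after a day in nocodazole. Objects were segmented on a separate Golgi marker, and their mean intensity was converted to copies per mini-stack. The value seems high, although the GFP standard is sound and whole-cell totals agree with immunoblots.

**Likely cause:** Some objects contain two mini-stacks. Expect something like half to be dimers under these conditions, enough to raise the mean roughly 1.5-fold while leaving cell totals correct. Neither medians nor automatic splitting reliably removes the error.

**Remedy:** Normalize to the number of stacks.

1. Record the blur-corrected long axis and background-subtracted copy number of each unsplit object.
2. Establish the length of one stack, ideally from electron micrographs. Otherwise, start from 0.6 μm.
3. Divide each long axis by that length and round to the nearest whole number, never below one. A 0.7 μm object scores one, and a 1.2 μm object scores two.
4. Within each cell, divide the objects' total copies by their total score.
5. State the fraction scoring two and the result's sensitivity to unit length and threshold.

**Verification:** This explanation may not apply to every culture, as results elsewhere are mixed. Length cannot distinguish a pair from one large stack, so resolve some directly. If long objects lack roughly double the signal, review the classification and report the groups separately.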